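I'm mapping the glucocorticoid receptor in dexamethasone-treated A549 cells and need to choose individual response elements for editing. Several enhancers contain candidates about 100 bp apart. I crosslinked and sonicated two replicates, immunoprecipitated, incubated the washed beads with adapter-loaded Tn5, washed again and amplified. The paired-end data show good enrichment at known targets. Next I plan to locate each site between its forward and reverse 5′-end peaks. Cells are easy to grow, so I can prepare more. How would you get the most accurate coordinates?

The detail that matters is that Tn5 added your adapters on the beads, while your analysis assumes reads start at sonication breaks. A sonicated fragment straddles the crosslink, which keeps forward starts left of the receptor and reverse starts right of it. Tagmentation puts many starts on the opposite side, probably because cut pieces stay attached through the washes. It can also skew inserts longer and impose its own sequence preference. Good enrichment therefore does not guarantee good coordinates.

Since cells are available, I would make ligation libraries before choosing edits. Extra Tn5 is unlikely to help much, and shifting for the 9 bp duplication cannot unmix strands.

First, assess the reads you have, because this behavior is documented for few factors. Select strong sites with a single motif and plot the strands separately over 200 bp and 2 kb. You need the larger window to see distant shoulders. With background removed, compute S = (forward starts to the left + reverse starts to the right)/(total starts in the window). Clean data approach 1, and fully mixed data give 0.5. If yours are mixed, take provisional positions from fragment-coverage summits and measure how far they fall from the single motifs.

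Second, prepare fresh replicates with short, consistent shearing. Elute the immunoprecipitate, reverse the crosslinks and purify before adding any adapters. Then end-repair, A-tail, ligate with T4 DNA ligase and add indexes by PCR. This is the change that matters most.

Third, get rid of adapter dimers while protecting the short inserts, by gel if necessary. Sequence paired-end, check insert lengths, and repeat the plots and S calculation.

Fourth, read the lobe separation d from the plots. Slide forward starts d/2 rightward and reverse starts d/2 leftward, smooth, and record the summits.

Finally, derive a tolerance from summit-to-motif distances and agreement between replicates. Treat elements closer together than that tolerance as unresolved when planning your edits.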